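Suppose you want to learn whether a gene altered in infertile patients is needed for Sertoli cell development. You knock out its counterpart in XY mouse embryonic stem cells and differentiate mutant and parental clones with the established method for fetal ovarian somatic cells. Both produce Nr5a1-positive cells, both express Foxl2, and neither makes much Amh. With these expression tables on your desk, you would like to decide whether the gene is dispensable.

You cannot decide yet, because your parental cells never became Sertoli-like. These conditions feminize even normal XY cells, leaving the mutation no male program to disrupt.

So how do we get that program running? We turn WNT down at the right moment. Keep CHIR99021 at the start, where it induces Nr5a1. Then, on day 4, give both genotypes twenty micromolar IWR1. Please write down twenty, because the two micromolar you may know from other protocols is a tenth of the demonstrated dose. Alongside it go BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, with 10% KnockOut Serum Replacement as the preferred supplement.

Your embryology course may tempt you to block BMP too. Leave it in. Inhibiting WNT is sufficient to produce functional Sertoli-like cells here, whereas blocking BMP is untested.

At about day 8, count Nr5a1-high, Sox9-high, PDGFRα-negative cells and confirm that they make AMH. Once the parental clones show that population with IWR1, and almost none without it, a deficit in your mutants becomes interpretable, at least for the mouse.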